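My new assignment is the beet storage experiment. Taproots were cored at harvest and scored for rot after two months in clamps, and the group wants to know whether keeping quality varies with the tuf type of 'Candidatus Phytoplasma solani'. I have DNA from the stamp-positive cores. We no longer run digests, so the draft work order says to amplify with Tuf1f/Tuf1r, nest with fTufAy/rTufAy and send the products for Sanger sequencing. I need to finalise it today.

Infected beet DNA that yields nothing with the standard tuf primers will often amplify with another set. Sequencing only the first products could therefore cost me almost half my roots.

I will add a branch for weak or empty reactions: return to the extract, run fusAF1/tufBR1, and follow with semi-nested fusAF2/tufBR1. I expect most to work, but will count recoveries to check. Sequencing distinguishes tuf-d, so it replaces the TaiI digest I would otherwise need alongside HpaII. I will trim the longer sequences to the fTufAy/rTufAy region before aligning them with references.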